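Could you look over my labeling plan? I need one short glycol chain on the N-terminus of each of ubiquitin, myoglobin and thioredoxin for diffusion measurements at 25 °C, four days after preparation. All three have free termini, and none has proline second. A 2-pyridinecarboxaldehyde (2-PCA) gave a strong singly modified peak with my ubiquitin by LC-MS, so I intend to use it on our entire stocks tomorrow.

Hold back the stocks and compare reagents on aliquots of all three. Success with ubiquitin predicts neither selectivity nor lifetime on the others. Even refrigerated, a conjugate may keep all its label or lose over half within days.

Try several 2-PCAs, a triazolecarbaldehyde and an oxazoline, which can also label lysines. Use 100 equivalents on 50 µM protein in phosphate, pH 7.5, at 37 °C for 23 hours. Run LC-MS before and after a day's dialysis at 4 °C, and express the single-label intensity as a share of all forms, counting unmodified protein.

Surviving double labels cast doubt on the single-label peak too, because 2-PCAs can stay attached at sites that are neither terminal nor lysine. How commonly this happens is unknown. If you see it, map the site by digestion and tandem MS, or use another reagent.

Continue dialysis for four days at 4 °C and 25 °C, calculating loss as 1 − (current labeled fraction / initial labeled fraction). Give each protein whichever reagent leaves the most correctly positioned single label.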